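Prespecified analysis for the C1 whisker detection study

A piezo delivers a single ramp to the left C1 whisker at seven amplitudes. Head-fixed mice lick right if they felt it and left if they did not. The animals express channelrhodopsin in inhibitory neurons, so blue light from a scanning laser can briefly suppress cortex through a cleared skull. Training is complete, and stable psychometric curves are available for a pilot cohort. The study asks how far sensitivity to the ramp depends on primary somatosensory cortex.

The primary outcome will be the loss of psychometric slope when both hemispheres are silenced together. Silencing only the right, contralateral cortex can bias mice toward "no", raising threshold by several times the bilateral amount. The left cortex offers no neutral reference, because silencing it can bias them toward "yes". Suppressing both can cancel these pushes.

Before testing, we will locate both C1 columns by imaging. Part of the cohort will be trained with the ports swapped, to distinguish a bias tied to yes/no meaning from one tied to lick direction. Animal numbers will be calculated from between-mouse pilot variability, assuming a small bilateral effect.

Sessions will use a provisional, unvalidated mix of 54% no laser, 10% light off the brain, and 12% each of contralateral, ipsilateral and bilateral silencing. All five will be crossed with all amplitudes and blanks, concentrating trials around threshold.

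To equalise dose per site, the laser will always switch quickly between two positions, turning off as it moves. Unilateral trials will place the second position on the headplate. We will record spiking to establish that suppression is similar across conditions and persists during the largest ramps.

Each animal's choices will be modelled by condition as P(yes) = 1/(1 + exp(−(b0 + b1 × amplitude))), where b0 is bias and b1 is sensitivity. Threshold, −b0/b1, depends on both and will be secondary. Tables will list false alarms and, per amplitude, d′ = z(hit rate) − z(false-alarm rate).

All contrasts will use no-laser trials as the reference. A negligible ipsilateral effect, with a bilateral deficit matching or exceeding the contralateral one, will indicate lost evidence. Opposite unilateral changes in b0 and false alarms that vanish bilaterally will indicate imbalance. The two can coexist.

Support for cancellation is thin and published results are mixed. We will therefore treat the bilateral slope loss as the sensory contribution only after confirming that bias returns to baseline in our mice.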